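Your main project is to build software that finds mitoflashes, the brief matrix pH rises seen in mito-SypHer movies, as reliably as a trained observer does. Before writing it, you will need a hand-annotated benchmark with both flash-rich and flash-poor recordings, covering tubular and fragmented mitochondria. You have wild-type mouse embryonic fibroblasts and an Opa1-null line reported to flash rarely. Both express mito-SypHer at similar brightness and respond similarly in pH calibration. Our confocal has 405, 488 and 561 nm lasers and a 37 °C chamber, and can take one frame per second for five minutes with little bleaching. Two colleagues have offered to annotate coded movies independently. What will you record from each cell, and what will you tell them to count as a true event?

The benchmark has to capture brief matrix pH rises in both long tubules and small fragments. SypHer brightens under 488 nm excitation as pH rises, but it also reports how much mitochondrion lies in the optical section. A fragment drifting into focus could therefore imitate a flash. Excitation at 405 nm separates the two, because movement changes both signals together, whereas alkalinization raises the 488 signal while the 405 signal holds or falls.

Violet light can also stress mitochondria and might provoke events. The low bleaching is reassuring, though a rate that climbs during recording would worry me. The warm chamber encourages evaporation and carbon dioxide loss, but a covered dish of HEPES-buffered medium should stay stable for five minutes.

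The 561 nm laser invites adding TMRM, since depolarization is expected to accompany flashes. However, TMRM is also a photosensitizer, and its loading depends on membrane potential, which may be lower without Opa1. Requiring a TMRM drop could reject real events preferentially in that line, and a drop alone would not demonstrate a pH rise. I will leave it out.

Similar brightness and calibration make a sensor failure in the null cells unlikely. Their fragmentation will reveal the genotype despite coding, though, and could teach both annotators and software that fragments never flash. Naturally fragmented mitochondria in wild-type cells should help break that association.

I will record five minutes per cell at one frame per second, alternating 488 and 405 nm excitation line by line, in both genotypes and including those wild-type fragments. Working independently from both channels and their ratio, annotators will count an abrupt 488/405 rise in a trackable mitochondrion that exceeds three local baseline standard deviations for at least two frames, lacks a parallel 405 rise and returns toward baseline. They will mark onset, end and outline, with no requirement for spreading, and settle disagreements afterward. My one check will compare early and late event rates for light-induced flashing. I am fairly confident in this definition, though it will miss the briefest events.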